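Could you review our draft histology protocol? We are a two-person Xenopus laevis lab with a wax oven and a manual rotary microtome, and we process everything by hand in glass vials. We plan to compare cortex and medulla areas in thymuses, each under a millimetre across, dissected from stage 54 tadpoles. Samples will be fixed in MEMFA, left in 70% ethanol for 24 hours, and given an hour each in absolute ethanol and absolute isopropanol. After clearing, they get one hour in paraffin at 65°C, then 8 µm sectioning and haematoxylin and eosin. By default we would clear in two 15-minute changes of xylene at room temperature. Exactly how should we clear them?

Clearing has to replace the alcohol with something miscible with wax, without making the tissue brittle. For a thymus under a millimetre across, solvent has less than half a millimetre to travel to the centre. Diffusion over that distance takes minutes, so two 15-minute changes of xylene should be ample. Thirty minutes in total is also too short to make serious hardening likely, and these organs have none of the yolk that makes early Xenopus embryos crumbly.

The most plausible route to poor sections would be water carried into the xylene, leaving a soft, badly infiltrated centre that tears and makes the medulla look too small or too large. You do step directly from 70% to absolute ethanol, but an hour there and another in absolute isopropanol, in volumes vastly greater than the tissue, should remove the water thoroughly. Isopropanol mixes freely with xylene, so that transition is sound.

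Residual xylene in the single wax bath could similarly soften the block. However, each thymus holds less than a microlitre, which becomes negligible in a few millilitres of paraffin once the vial has been drained, and an hour is enough for infiltration at this size. A temperature of 65°C is slightly warm but reasonable for so short an exposure. Some shrinkage is unavoidable in paraffin, and identical processing should keep it from materially biasing comparisons between your samples.

You could go from isopropanol directly into wax, but that would mean establishing a different infiltration schedule to solve a problem you do not appear to have. Glass vials tolerate xylene, and the quantities are small.

I see little risk in your default, so go ahead as usual. Draw off the isopropanol, add a few millilitres of xylene in the fume hood, and leave the capped vial for 15 minutes at room temperature. Replace it with fresh xylene for another 15 minutes, then drain and move straight into molten paraffin.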